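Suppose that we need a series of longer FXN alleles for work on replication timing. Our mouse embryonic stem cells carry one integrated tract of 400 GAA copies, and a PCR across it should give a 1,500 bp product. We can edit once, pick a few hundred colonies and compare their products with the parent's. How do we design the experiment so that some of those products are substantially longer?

The product consists of 1,200 bp of repeat and 300 bp of flank. With the flanks unchanged, a clone that gains g copies gives a band of 1,500 + 3g bp.

The distribution of g depends on the damage being repaired. A D10A nick, though effective at C9orf72, gives no detectable positive values here. One neighboring double-strand break leaves g at zero in about 90% of clones and puts it near 100–240 in a few percent. The bands we want, at roughly 1,800–2,220 bp, therefore call for wild-type Cas9. Misaligned copying from the sister chromatid might produce them, but the design does not rest on that unproven idea.

Next comes sample size. If a fraction f of clones expands, the chance of finding none among n is (1 − f)^n. For an assumed f of 0.02, that is about 14% with 96 clones and about 0.2% with 300. An empty first plate is thus weak evidence against a guide. Because laboratories differ in what they obtain, we must also measure f ourselves before scaling up.

These points lead to the following method.

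1. Choose one guide that directs cleavage 13 bp downstream of the tract.
2. Combine 230 pmol of it with 122 pmol of wild-type Cas9, let the complex form, and electroporate two million cells. Treat parallel samples with a mock delivery and with D10A bearing the identical guide.
3. Shift the cells off feeders onto gelatin two days later, and isolate about 96 colonies per sample ten days after the pulse.
4. Compare each PCR product with parental DNA, and establish g for longer ones by long-read sequencing. An absent band gives no value of g and is not an expansion.
5. Sequence the flanks, because the small indels common after cutting at C9orf72 may also arise here.

We will take the cut sample to about 300 clones if necessary, and build the series from its confirmed expansions.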